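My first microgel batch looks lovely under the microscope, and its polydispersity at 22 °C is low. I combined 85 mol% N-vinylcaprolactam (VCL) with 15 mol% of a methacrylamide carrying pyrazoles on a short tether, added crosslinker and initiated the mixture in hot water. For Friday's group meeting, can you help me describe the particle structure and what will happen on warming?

Announcing a VCL shell that collapses near 32 °C could mean describing something absent. Your fast-reacting monomer holds hydrophobic groups against the backbone and, at this batch loading, can produce uniform particles essentially without VCL. Predict little or no shrinkage.

Before Friday, size them at 20 and 50 °C, and look for poly(VCL) in the proton NMR spectrum after dialysis and drying. If both shrinkage and signals are missing, report exclusion. Next time, hold the comonomer back about three minutes to lessen enrichment, or choose a long-spacer methacrylate to avoid it.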